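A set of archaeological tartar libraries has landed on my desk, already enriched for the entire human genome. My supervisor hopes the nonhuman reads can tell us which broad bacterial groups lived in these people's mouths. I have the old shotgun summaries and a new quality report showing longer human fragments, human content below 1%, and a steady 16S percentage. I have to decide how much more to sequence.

Most people would start by scaling up the shotgun yield. I would risk ending up half short that way, because capture can leave far fewer 16S hits assignable to OTUs, even with a report like mine.

I will estimate usable reads as captured 16S hits × shotgun assignment rate × 0.5, and plan on double depth if duplication permits. Evidence for that multiplier is sparse, so I will check it on several identically processed before-and-after pairs. What does get assigned should still show me about the same balance of phyla.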